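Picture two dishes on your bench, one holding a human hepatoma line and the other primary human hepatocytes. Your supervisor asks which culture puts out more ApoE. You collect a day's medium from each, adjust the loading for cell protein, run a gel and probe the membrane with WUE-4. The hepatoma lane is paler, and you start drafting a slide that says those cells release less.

Hold that slide. This antibody sees ApoE poorly when it is sialylated, even fully denatured, and a hepatoma line may sialylate its ApoE more heavily than primary cells do. Your pale lane could contain just as much protein.

So split each medium. Half gets neuraminidase, half gets buffer, and both spend an hour at 37 degrees. Blot them together, keep the signals linear, and check that more enzyme changes nothing. Dividing digested by mock tells you how strongly each culture was under-read. Comparing the two digested lanes answers your supervisor's question.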